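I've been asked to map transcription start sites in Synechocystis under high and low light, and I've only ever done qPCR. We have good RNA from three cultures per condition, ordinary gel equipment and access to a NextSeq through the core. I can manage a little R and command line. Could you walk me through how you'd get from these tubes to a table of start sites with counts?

I'd make 5′-end libraries that exploit the triphosphate on primary transcripts. Processed ends carry a monophosphate and accept an adapter directly, whereas true starts ligate efficiently only after RppH treatment. Preparing each sample with and without RppH gives twelve libraries. Take one pair through first as practice.

Start with about 5 µg of DNase-treated RNA per culture. Digest with Terminator exonuclease for an hour at 30°C to reduce rRNA and processed ends, clean up, and split. Treat one half with RppH for an hour at 37°C and mock-treat the other. Clean up again and ligate an Illumina-compatible 5′ RNA adapter carrying a unique molecular identifier (UMI), so you can recognise PCR duplicates. Reverse transcribe with a random primer tailed with the other adapter, then index with 12–16 PCR cycles. Have the core check your oligos before ordering.

Select products of about 200–500 bp, including adapters, using beads or a gel, and process both light conditions together. After a Bioanalyzer check for adapter dimers, request 10 million single-end reads of 75–100 bases per library.

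Extract UMIs with UMI-tools and trim 3′ adapters with cutadapt, keeping trimmed and untrimmed reads of at least 16 bases. Trimming matters even after size selection, because short inserts can slip through and fail to align with adapter attached. Align end-to-end with Bowtie2 to your strain's chromosome and plasmids, and deduplicate. Running bedtools genomecov with -5 and -dz, separately for each strand, gives counts at zero-based positions. In R, keep those with at least ten reads and roughly threefold RppH enrichment in two replicates of either condition, tuning these cutoffs on known starts such as psbA2. Merge sites within three bases, then count each in all six treated libraries. That is your table, and its raw counts go straight into DESeq2. Tally short and full-length inserts separately too, and flag sites supported only by very short ones, which may not reflect productive transcription.

If rRNA dominates the pilot or weak promoters matter most, Cappable-seq gives stronger enrichment. If this is a one-off, outsourcing it or dRNA-seq may cost less than buying the reagents, so keep half your RNA frozen.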